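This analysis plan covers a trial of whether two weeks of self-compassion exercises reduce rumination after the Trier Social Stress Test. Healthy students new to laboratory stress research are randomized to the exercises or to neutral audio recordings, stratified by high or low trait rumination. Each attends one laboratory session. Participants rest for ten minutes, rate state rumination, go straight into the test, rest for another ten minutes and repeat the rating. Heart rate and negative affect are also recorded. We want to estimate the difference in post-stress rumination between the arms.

The induction needs special scrutiny when the same people undergo the stressor again. At a repeat about six weeks later, reliable rumination increases over an early resting baseline can nearly disappear while heart rate and distress still rise. Scores can also sink during intervening tasks, so such designs need both a resting and an immediate pre-stress rating, checked at every visit.

Here each participant meets the stressor once, directly after the resting rating. There is no earlier exposure to weaken the response, and the baseline already marks the start of the stressor. We will therefore use the standard analysis for parallel groups.

1. We will score the questionnaire according to its manual, report its internal consistency and plot raw ratings by arm and trait group.
2. We will describe the induction by the mean pre-to-post change in rumination in the control arm, with its 95% confidence interval.
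3. The primary model will be a linear regression of post-stress rumination on treatment arm, baseline rumination and trait stratum. The arm coefficient estimates the treatment effect. We will report it with a 95% confidence interval and a two-sided test at the 0.05 level.
4. Participants will be analyzed in their assigned arms, however many exercises they completed. We will report missing ratings by arm and use multiple imputation as a sensitivity analysis.
5. We will inspect residuals for unequal variance, curvature and influential observations, and add robust standard errors if the variance is uneven.
6. An interaction between arm and trait stratum will be exploratory. Heart rate and negative affect will be secondary outcomes, each adjusted for its own baseline.

A lower adjusted mean in the self-compassion arm, with an interval excluding zero, will be read as evidence that the exercises reduce rumination after a first encounter with this stressor.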